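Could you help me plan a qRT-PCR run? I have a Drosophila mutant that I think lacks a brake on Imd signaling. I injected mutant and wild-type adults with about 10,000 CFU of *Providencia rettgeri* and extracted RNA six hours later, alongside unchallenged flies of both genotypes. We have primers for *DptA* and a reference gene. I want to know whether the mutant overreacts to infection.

Six hours into such a strong infection, Diptericins can look normal despite a missing brake. Make *Attacin D* (*AttD*) your primary readout, calculating 2^(−ΔΔCt) against infected wild type. Here it depends on Imd alone and can still rise further. *Defensin* is a poor substitute because it also receives Toll input, which can conceal a repressor of Relish-only transcription. These dependencies shift with the stimulus, so recheck them if you change bacteria. Results differ between labs, so include a *pirk* mutant and trust a negative only for transcripts that exceed wild type there.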